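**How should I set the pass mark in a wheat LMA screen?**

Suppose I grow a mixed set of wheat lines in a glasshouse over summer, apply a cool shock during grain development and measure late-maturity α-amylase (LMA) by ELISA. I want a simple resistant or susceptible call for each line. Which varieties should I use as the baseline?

Most people would reach for Chinese Spring, Halberd and Maringa, because they carry resistant LMA-1 alleles on chromosome 7B. However, tall wheats were traditionally classified without a shock, and these three can express LMA after a summer one. Your pass mark would climb with them, and susceptible lines could slip underneath it. Summer screens can also yield more LMA than winter screens and put lines in a different order.

This is established in one site's glasshouse, with daily highs around 28°C before the shock. A larger temperature drop might be responsible, though that idea is untested. Other labs have mixed results, so find out what happens in each of your runs.

1. Grow about four pots each of the three standards, Hartog, Janz and a susceptible semi-dwarf.

2. Shock half the tillers alongside your entries and leave half unshocked.

3. Assay ripe grain from both halves. The comparison reveals whether the standards rise, without explaining why.

4. Read the unshocked standards first. If they are high, look into sprouting, other stress or assay background before scoring anything.

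5. If the shocked standards are low and the shocked susceptible is high, calculate your usual cutoff. If the susceptible is low as well, repeat the run.

6. If the standards clearly rise, exclude them. The first alternative to try is shocked Hartog and Janz, resistant semi-dwarfs that in practice usually remain low. Accept them only when they stay close to their unshocked readings and the shocked susceptible is high.

Treat the calls as glasshouse results, since experience is that summer screens predict field behavior poorly. The alternative cutoff could also fail lines just as resistant as the tall standards. Susceptible tall wheats need no shock to express LMA, so regrow any tall failures unshocked and keep those that read low.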